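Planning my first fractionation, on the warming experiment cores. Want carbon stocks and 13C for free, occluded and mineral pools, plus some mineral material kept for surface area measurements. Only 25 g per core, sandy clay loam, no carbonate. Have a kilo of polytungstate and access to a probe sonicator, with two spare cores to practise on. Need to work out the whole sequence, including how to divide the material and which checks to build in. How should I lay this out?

I'd fractionate 10 g per core, use 2 g for bulk carbon and 13C and 2 g for moisture, and keep 11 g for a repeat. Record whole-core dry mass, volume and stone content first, since stocks need them. Air-dry, gently pass through a 2 mm sieve and split evenly.

Use polytungstate at 1.6 g/mL, about 740 g made up to a litre. Choose 1.8 if matching earlier work. Allowing 100 mL per sample, your kilo covers about 13 before you need to recycle it through activated carbon and a fine filter.

- For the free pool, add 50 mL to the soil in a centrifuge bottle, invert gently, stand for an hour and spin at about 3,500 g for 30 to 60 minutes. Draw the floating material onto a 0.45 µm membrane, and repeat.
- For the occluded pool, resuspend the pellet and sonicate in an ice bath, starting around 400 J/mL. Spin and collect as before.
- Rinse the light fractions on their filters until the washings are below 50 µS/cm. Wash them into preweighed dishes while wet, because they stick once dry.
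- Draw all the liquid you can off the mineral pellet and leave it unwashed, since rinsing sodium-saturated soil can carry off organic matter.
- Freeze-dry, or dry at 40 °C, and weigh. Mix the mineral material and set aside 2 to 3 g before milling, since grinding changes surface area. Rinse only that portion, spinning longer if the washings turn cloudy. Its dry weight loss approximates the salt content. Mill the rest for analysis, with no acid treatment, and tell the analyst it contains polytungstate.

Mineral pool carbon is measured concentration × salt-inclusive fraction mass ÷ starting dry mass, so the salt cancels.

Before starting, calibrate the probe from the temperature rise in a known mass of your polytungstate solution, using its heat capacity. Use one spare core to compare 200, 400 and 600 J/mL, choosing the energy where occluded yield levels off. Run the other in triplicate to check precision and whether the light fractions give enough material.

Aim for 95 to 102% mass recovery after subtracting salt and at least 90% carbon recovery, with carbon-weighted δ13C within about 0.5‰ of bulk. Check the powder and recycled liquid for carbon, since some stays in the sample, and mix warmed and control cores in every batch.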